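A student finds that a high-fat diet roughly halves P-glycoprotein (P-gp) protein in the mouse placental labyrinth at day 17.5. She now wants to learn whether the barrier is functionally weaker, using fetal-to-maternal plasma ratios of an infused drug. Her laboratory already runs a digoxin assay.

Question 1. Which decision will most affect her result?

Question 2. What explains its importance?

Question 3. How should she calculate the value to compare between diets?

Answer 1. She should infuse paclitaxel in place of digoxin. Losing half the activity should raise its ratio by about three quarters, whereas digoxin's would rise by only a sixth.

Answer 2. The pump lies between two syncytial layers. Slim, poorly permeable digoxin probably evades it through the gap junctions linking them, while bulky, lipophilic paclitaxel crosses the guarded membrane. This mechanism is provisional, so she should check sensitivity with knockouts.

Answer 3. She should measure free fractions by equilibrium dialysis for each diet, then multiply the steady-state ratio by (fetal free fraction/maternal free fraction).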